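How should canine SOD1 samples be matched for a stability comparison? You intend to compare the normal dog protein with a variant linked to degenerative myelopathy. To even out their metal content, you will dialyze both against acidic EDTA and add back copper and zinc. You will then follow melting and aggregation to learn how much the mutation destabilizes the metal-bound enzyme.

Most people would first match metal content and activity, then treat the samples as equivalent. Those tests leave the cysteines unexamined. Human SOD1 loses the bulk of its free cysteine labeling after such treatment, which is grounds for checking the dog protein without assuming it behaves alike.

Save as-isolated, metal-free and reloaded portions of each protein, and measure metals and thiols in all of them. For thiols, react 0.5 mg/ml protein with 3 mM fresh 5 kDa maleimide-PEG (50 mM MOPS, 0.1 M NaCl, 1% SDS, pH 7) at 37 °C for 3 hours. Compare SDS-PAGE shifts within each variant.

Should reloading abolish aggregation seen in as-isolated protein, dialyze extensively against 0.1 M sodium acetate and 10 mM EDTA, pH 3.8. Verify metal removal, relabel, and repeat the same aggregation test beside the original metal-free sample. Credit metals only if aggregation returns, and only for modified protein if labeling remains depressed.

If labeling and behavior survive reloading, use the reloaded pair. If labeling falls, rank the as-isolated proteins and give their occupancies.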